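In young adult Piezo2-Cre × RC::L-hM3Dq mice (JAX 027719 × 026943), the usual 1–3 mg/kg intraperitoneal dose of clozapine N-oxide (CNO) kills females but not males. CNO activates the engineered receptor hM3Dq, here expressed in cells that have made the mechanosensitive channel Piezo2. Choosing a dose from males therefore endangers females.

Doses above about 0.01 mg/kg cause labored breathing in females at any estrous stage, with no recovery over several hours. Spinal (intrathecal) injection of 3 µL of 26 µM CNO also causes labored breathing in females. No safe, effective female dose is established by either route.

The toxicity comes from CNO acting on hM3Dq in the Piezo2 lineage. Lung sensory neurons are a possible culprit, as are other cells, such as blood pressure sensors. The sex difference is unexplained.

To study colonic sensation in females, restrict expression:

1. Use Piezo2-Cre mice without the hM3Dq allele.
2. Dilute 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry (Addgene 44361-AAVrg) into 20 µL of saline. Inject the colonic muscle wall at four sites along 1 cm, 3 cm from the anus.
3. Wait two months, record baseline sensitivity, give 2 mg/kg CNO intraperitoneally, and record again, watching breathing.
4. Postmortem, confirm mCherry in the T13–L2 and L6 dorsal root ganglia and its absence from L4.

This avoids labored breathing in females and raises colonic sensitivity in males, measured as pressure amplitude during saline infusion. Expressing channelrhodopsin in Piezo2 cells and illuminating the thoracolumbar ganglia through an implanted 470 nm fiber is a workable alternative, though not colon-specific. Neither method detectably sensitizes the female colon, although a modest effect isn't excluded. Include males as positive controls, verify expression in females, and test the sex-by-treatment interaction.

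Ordinary dosing remains right for young adult males of this cross and for Cre-negative females. Females with some other Cre drivers also tolerate it. Histology and knockout experiments that never activate hM3Dq need no change.

Check genotypes before dosing. Keep females carrying both alleles off standard doses of any hM3Dq agonist, whichever organ you study.

Safety isn't established for other hM3Dq lines crossed to Piezo2-Cre, overlapping sensory drivers, systemic or intrathecal virus, or males of other ages or backgrounds. For these, run an approved pilot in each sex you will use, with a Cre-negative control, breathing monitoring and humane endpoints. Dose one animal at a time, starting well below 0.01 mg/kg intraperitoneal CNO. If breathing stays normal, increase stepwise and adopt only a dose that is both tolerated and effective. If breathing becomes labored, stop, try restricting expression to your target organ, and repeat the pilot.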